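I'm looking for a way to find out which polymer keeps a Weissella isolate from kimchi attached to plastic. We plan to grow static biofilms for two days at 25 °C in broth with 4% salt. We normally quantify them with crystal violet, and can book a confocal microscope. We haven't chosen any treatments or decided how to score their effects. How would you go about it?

Best answer: The standard approach is to break one component at a time and see how much signal disappears. Notice that this uses a label to measure something whose chemistry you have just changed. If the broken material stays behind and accepts more label, a successful digestion can look like no effect, or like growth. With your isolate, crystal violet could overstate what remains after proteins or sugars are cut, and you might wrongly declare those polymers missing.

A salt-tolerant lactic acid bacterium can behave this way: its established biofilm stains more after protease or periodate, possibly because cells come loose from one another without leaving the surface. DNase can lower its staining even at two days and in salty spent medium, making extracellular DNA a candidate scaffold. The evidence is narrow, so for Weissella treat this as something to check.

Run DNase I, proteinase K and periodate separately, each with an exactly matched buffer and a cell-free blank. Stain some wells when treatment starts, to reveal any continued accumulation. Score blank-corrected treated absorbance over blank-corrected control, with a two-sided test. A ratio below one implicates that polymer, and one near unity calls for confirming that the reagent works in your broth. For anything above one, book the confocal and compare biovolumes before interpreting it.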